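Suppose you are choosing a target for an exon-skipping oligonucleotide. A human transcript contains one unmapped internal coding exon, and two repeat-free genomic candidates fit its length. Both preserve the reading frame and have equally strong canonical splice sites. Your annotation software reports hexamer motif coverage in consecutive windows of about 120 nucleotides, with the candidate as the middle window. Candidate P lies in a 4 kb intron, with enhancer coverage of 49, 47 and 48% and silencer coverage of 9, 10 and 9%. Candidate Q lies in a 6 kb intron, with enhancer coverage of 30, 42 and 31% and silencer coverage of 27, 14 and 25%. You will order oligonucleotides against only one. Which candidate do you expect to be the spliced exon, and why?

Length, reading frame and splice-site strength do not separate these candidates, so I am left with the motif coverage. Looking only at the middle windows, P seems better, with 47% enhancer coverage against 42% and 10% silencer coverage against 14%.

However, the two candidates sit in very different surroundings. The windows flanking P would be intronic if it were the exon, yet they score 49 and 48% for enhancers and 9% for silencers. P is therefore no more exon-like than its neighbours. Hexamer coverage depends heavily on local base composition, and its attractive score could simply belong to that whole stretch of DNA.

Q rises about eleven or twelve points above its flanks in enhancer coverage and falls about twelve points below them in silencer coverage. Both changes go in the direction I would expect for an exon, and both reverse on the far side. This makes mechanistic sense, since the splicing machinery has to distinguish an exon from adjacent RNA. Enhancers within it help recruit factors to its splice sites, while surrounding silencers can suppress competing sites. Selection for coding and splicing would also tend to leave this kind of local signature.

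Could the pattern at Q be chance? The windows are short, hexamers overlap, and enhancer and silencer scores are not independent, so I would not count these as two separate proofs. Still, the change is centred on a candidate chosen by other criteria, and the two flanks agree closely. A repeat could create such an island, but both candidates are repeat-free. The difference between a 4 kb and a 6 kb intron matters little, because both are long enough that recognition should occur across the exon. P could be a real exon in an unusually enhancer-rich region, but its profile offers no positive evidence for that.

I expect Q to be the spliced exon and would order against it, after one RT-PCR from the known flanking exons with sequencing of the product. I am fairly confident in that choice, though motif contrast makes it a prediction until the junctions are read.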